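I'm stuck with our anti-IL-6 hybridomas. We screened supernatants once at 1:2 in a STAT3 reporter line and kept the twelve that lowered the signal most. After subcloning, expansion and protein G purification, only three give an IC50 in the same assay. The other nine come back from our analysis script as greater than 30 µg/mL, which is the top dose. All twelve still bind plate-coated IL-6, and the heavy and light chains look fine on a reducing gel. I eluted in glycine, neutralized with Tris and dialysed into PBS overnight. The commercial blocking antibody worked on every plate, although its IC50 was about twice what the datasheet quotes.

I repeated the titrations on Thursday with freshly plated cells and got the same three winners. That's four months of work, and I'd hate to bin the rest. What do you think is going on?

My best bet is that several of the nine are weak or partial blockers. Your screen rewarded any drop in signal, whereas the script probably reports ">30" for anything that misses 50% or fails to fit. An antibody that plateaus at 40% then looks identical to a dead one.

Before running anything, plot percent inhibition against dose for both runs, alongside each clone's original screening value. A reproducible plateau suggests partial blockade, while a curve still climbing at 30 µg/mL suggests low potency. Retest both kinds with IL-6 near its EC50, an hour's preincubation, antibody up to 100 to 200 µg/mL and a matched isotype control. Excess IL-6 can hide modest blockers, although your control's twofold difference from the datasheet is ordinary variation.

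If the curves are flat, the original hits were probably noise or medium effects, since 50% spent supernatant can depress a reporter by itself. Compare each supernatant before and after protein G depletion, including an irrelevant hybridoma and a viability readout. Inhibition that survives depletion isn't due to the IgG. Also check capture of soluble IL-6, because some antibodies only recognize it on plastic.

Less likely, you lost activity along the way. If the current supernatant blocks through its IgG but the purified prep fails at a matched concentration, suspect acid damage and try a gentle, near-neutral elution buffer. If only the parental supernatant blocks, subcloning probably lost the right cells, so thaw the parent and reclone, screening by function.

Keep all nine frozen meanwhile. Try partial blockers in pairs, since different epitopes can block better together, and consider non-blockers that capture soluble IL-6 as sandwich ELISA partners. I'd press on with sequencing your three winners now, as three reproducible neutralizers is a respectable return from a single-point screen.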